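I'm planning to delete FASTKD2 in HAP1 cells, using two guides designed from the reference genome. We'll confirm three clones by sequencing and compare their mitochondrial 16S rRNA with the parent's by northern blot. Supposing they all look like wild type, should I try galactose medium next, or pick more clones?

Both options take for granted that the parent makes what you are removing. Sequencing confirms an edit, but breaking a silent gene should change nothing, however many clones you test. You could end up calling FASTKD2 dispensable without ever having compared cells with and without it.

Some wild-type HAP1 stocks have no detectable FASTKD2 mRNA or protein. Laboratories differ on this, so test yours, ideally before ordering guides. Measure all six FASTK members by RT-PCR and immunoblot, with 143B as the FASTKD2 positive control. Blot both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

If only 143B gives a FASTKD2 signal, do the knockout there, or introduce the gene into HAP1 and compare with empty vector. If your stock expresses it, go ahead, then blot the family again in the clones, since a relative can rise or fall after editing.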